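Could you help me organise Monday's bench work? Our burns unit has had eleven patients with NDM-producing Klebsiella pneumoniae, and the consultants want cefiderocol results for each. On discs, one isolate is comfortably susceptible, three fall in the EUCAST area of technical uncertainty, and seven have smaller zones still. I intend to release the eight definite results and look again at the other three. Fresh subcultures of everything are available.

Release only the susceptible result, and hold the other ten. The seven smallest zones are not definite, because cefiderocol discs can make susceptible NDM producers look resistant well beyond the uncertain range. Iron-dependent uptake and differences among agars and discs are likely reasons. Your patients could lose one of their few options.

1. Tell the consultants that ten results await MICs.
2. Prepare microdilution trays with iron-depleted, cation-adjusted Mueller-Hinton broth, including a control strain. For commercial trays, check validation and EUCAST warnings.
3. Add 5 × 10⁵ CFU/mL, then incubate for 18 ± 2 hours at 35 ± 1°C in air.
4. Take the lowest concentration leaving only faint haze or a button under 1 mm, or use the kit's reading rule.
5. Call ≤2 mg/L susceptible and higher values resistant, provided your current table agrees.

Published support covers few materials and clones, and kits also err, so send some disagreements to a reference laboratory. With so few isolates, make microdilution your first test from now on.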